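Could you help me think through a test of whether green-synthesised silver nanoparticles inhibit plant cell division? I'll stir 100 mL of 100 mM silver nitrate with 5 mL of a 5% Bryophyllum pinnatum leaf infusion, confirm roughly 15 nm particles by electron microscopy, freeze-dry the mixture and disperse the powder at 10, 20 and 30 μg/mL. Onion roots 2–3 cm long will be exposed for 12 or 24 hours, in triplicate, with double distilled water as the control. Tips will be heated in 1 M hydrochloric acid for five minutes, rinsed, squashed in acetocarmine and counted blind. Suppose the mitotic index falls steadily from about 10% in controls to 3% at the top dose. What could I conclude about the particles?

The treated roots differ from the water controls by everything in the powder, and freeze-drying an unwashed mixture retains unreacted silver nitrate.

The synthesis starts with 10 mmol, or 1.7 g, of silver nitrate. The infusion represents only 0.25 g of leaf, supplying roughly tens of milligrams of solutes. Even generously, that could reduce only about a tenth of the silver. Microscopy confirms that particles exist, but says nothing about their share of the mass. The powder is therefore probably mostly silver nitrate, giving roughly 50 to 170 µM ionic silver across the doses. Silver ions can injure roots at low micromolar concentrations, so this could explain the entire decline, including its dose dependence. Leaf compounds are also carried over, but at roughly 1 µg/mL or less they are an unlikely cause.

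The fall from 10% to 3% would show that the crude preparation suppresses mitosis, most likely through residual silver ions, without establishing any effect of the particles. To test them, wash by repeated centrifugation or ultrafiltration, measure total and dissolved silver, and compare the washed particles with their particle-free filtrate, silver nitrate matched to the dissolved silver, and infusion alone.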